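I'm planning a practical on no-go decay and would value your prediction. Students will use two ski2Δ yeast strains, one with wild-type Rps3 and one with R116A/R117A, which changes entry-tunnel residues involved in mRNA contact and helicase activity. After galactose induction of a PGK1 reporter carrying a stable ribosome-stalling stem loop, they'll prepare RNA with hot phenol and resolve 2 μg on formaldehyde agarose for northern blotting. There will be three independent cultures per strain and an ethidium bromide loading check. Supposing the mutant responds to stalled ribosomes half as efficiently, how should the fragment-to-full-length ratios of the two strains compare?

A newly induced PGK1 transcript is exported and translated until a ribosome meets the stem loop. Others collide behind it, and the message may then be cut. Xrn1 removes the 3′ piece, while the 5′ piece lingers because the cytoplasmic exosome lacks Ski2. At steady state, the ratio of 5′ fragment to full-length RNA equals the cleavage rate constant divided by the fragment's removal rate constant, so differences in induction strength cancel.

The mutant ribosome might experience the hairpin differently because it unwinds RNA less well. However, a stable stem loop already stops wild-type ribosomes, leaving little room for extra stalling. Weaker unwinding would also tend to increase cleavage, and stalling would have to roughly double to conceal the supposed defect. That is unlikely, although a rare-codon reporter would help in any later study of mechanism.

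The transcript could also change during harvest. Cells left in a pellet or washed without sugar reduce translation within minutes, altering both cleavage and turnover. A brief spin followed by freezing leaves little time to shift the accumulated pools, and hot phenol stops enzymatic processing. Ordinary prompt handling should therefore preserve the comparison.

The mutant's fragment-to-full-length ratio should be about half that of the wild-type Rps3 strain, assuming similar fragment stability. For example, a ratio of 0.6 would fall to roughly 0.3. Students should use a probe upstream of the stall, induce both strains long enough to approach steady state, and quantify both bands within each lane on an unsaturated exposure.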